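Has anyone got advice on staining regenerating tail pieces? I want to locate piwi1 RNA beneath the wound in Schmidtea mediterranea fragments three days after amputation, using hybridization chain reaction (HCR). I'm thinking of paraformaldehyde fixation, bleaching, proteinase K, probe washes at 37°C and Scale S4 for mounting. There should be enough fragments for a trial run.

**Best answer:** In small, intact, bleached Schmidtea, HCR signal vanishes in Scale S4, roughly triples with 23°C washes, and is brighter and more uniform at depth when DEEP-Clear S1 solution replaces proteinase K. Your plan could therefore leave fragments blank, though those gains aren't confirmed during regeneration. Mount in glycerol. From one bleached batch, compare S1 (30 minutes, 37°C) with digestion, washing each at both 23°C and 37°C, alongside no-probe controls. Image single deep planes at matched settings, taking background from probed, piwi1-negative tissue. Switch only those steps that improve signal over background without damaging the fragments.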